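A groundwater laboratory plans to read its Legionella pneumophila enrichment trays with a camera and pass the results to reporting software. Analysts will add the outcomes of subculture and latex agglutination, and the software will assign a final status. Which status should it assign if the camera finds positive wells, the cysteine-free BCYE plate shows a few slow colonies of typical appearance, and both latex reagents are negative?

**Status.** Assign "presumptive L. pneumophila" and request species identification on the well fluid.

**Reason.** Automatic rejection risks discarding true positives. Some Legiolert wells containing L. pneumophila show exactly this combination of weak growth and absent agglutination. The pattern is known in Southern Nevada groundwater with Oxoid latex, and should be treated as possible with other sources and kits. Reading the tray by camera changes neither confirmation test.

**Action.** Use mip qPCR or MALDI-MS, either of which largely recovers the missed positives. Skip colony isolation, which adds at least two days. For qPCR:

1. Centrifuge 1 mL from a large positive well at 13,000 × g for 2 minutes.
2. Resuspend in 200 µL molecular-grade water and hold at 95°C for 10 minutes.
3. Mix 1 µL with 5 µL SsoAdvanced Probes Supermix, 0.4 µL of each species-specific mip primer, 0.25 µL of 20 µM probe and water to 10 µL, then amplify.

**Closing the record.** Set the software to release a positive once the fluid confirms, and to block "false positive" until additional positive wells have also failed species testing.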